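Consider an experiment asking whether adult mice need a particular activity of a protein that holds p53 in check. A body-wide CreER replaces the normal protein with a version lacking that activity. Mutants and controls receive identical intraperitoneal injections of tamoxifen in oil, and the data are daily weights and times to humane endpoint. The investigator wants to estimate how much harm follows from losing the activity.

Write the harm in a mutant as B + G + P + I. Here B is background, G comes from the switched allele, P comes from dosing, and I arises only when dosing stresses tissue whose p53 is primed.

Controls experience B + P. Subtraction therefore gives G + I, although the question concerns G. When abdominal dosing provokes severe gut injury, I can be fatal even though G is small. Adding controls never removes it.

To separate the terms, alter the procedure while holding G fixed. Give identical tamoxifen doses subcutaneously to both genotypes, weigh daily, and examine the gut on days 5 and 10. Calling each mutant-minus-control difference D gives:

D(intraperitoneal) − D(subcutaneous) = I(intraperitoneal) − I(subcutaneous).

G cancels only if recombination is equal, so confirm that by allele-specific PCR, ideally with a Cre reporter, both early and at the end. If well-switched mutants stay healthy after subcutaneous dosing, G is survivable, and that route should be used for the main cohort.

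The algebra is general, but evidence for a large I is sparse and confined to E3-dead MDM2. Pilot both routes for other alleles.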